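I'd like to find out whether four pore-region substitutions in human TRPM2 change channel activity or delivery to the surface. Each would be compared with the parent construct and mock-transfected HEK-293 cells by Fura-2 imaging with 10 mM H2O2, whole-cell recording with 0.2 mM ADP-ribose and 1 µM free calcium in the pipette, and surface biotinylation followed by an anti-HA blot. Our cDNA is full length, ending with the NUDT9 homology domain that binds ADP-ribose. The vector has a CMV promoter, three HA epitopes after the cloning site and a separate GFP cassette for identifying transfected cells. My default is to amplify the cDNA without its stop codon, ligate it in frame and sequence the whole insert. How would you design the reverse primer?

The primer itself is easy, so the real choice is whether to drop the stop codon. Sequencing through the junction will catch frame errors and PCR mutations, and GFP has its own cassette, so it works either way. Biotinylation labels the outside of the channel and HA is detected after lysis, so a cytoplasmic tag is fine for the blot.

But where does that tag end up? Three HA epitopes plus a linker add 30 to 40 residues, including six aspartates, directly to the NUDT9 homology domain. That domain is only about 4 or 5 nm across, and the tail could extend 10 nm. One tail confined within a radius of 5 nm is effectively at about 3 mM, so even weak contacts could matter, and all four subunits carry one. Human TRPM2 needs this domain both to bind ADP-ribose and to move against neighbouring domains as the channel opens. The extension might be tolerated, but nothing you've described establishes that.

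Would your strong stimuli overcome any interference? With 1 µM calcium, 0.2 mM ADP-ribose should be near saturation for the normal channel, so it might cover a modest loss of affinity. It wouldn't repair a failure to couple binding to opening. Peroxide offers no independent route, since it acts largely by generating ADP-ribose.

The tagged parent would reveal a dead channel, but only after you had built the whole set. You could then have five proteins that reach the surface and give no interpretable currents. Yet neither Fura-2 nor patching needs HA, and avoiding that risk costs one extra primer and parallel ligations.

So I'd order two reverse primers. For imaging and recording, use, from 5′ to 3′, about six spare bases, the restriction site, the reverse complement of the native stop codon, and the reverse complement of the last 20 to 25 coding bases. For biotinylation, use the same design without the stop and in frame with HA. Make the parent and all four mutants both ways, measuring activity in the untagged set and surface delivery relative to the tagged parent.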